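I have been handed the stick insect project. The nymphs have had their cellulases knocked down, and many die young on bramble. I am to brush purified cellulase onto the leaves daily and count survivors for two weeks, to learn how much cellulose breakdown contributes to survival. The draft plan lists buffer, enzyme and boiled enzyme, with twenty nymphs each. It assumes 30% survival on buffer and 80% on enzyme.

First I need to plan for the boiled group landing partway up, and add albumin at the same mass to explain why. These nymphs struggle to reach protein inside leaf cells, so even a trace on the surface could keep some alive. Enzyme versus buffer would credit that meal to catalysis.

Without a pilot, I will assume the midpoint, 55%. For 80% power at two-sided α = 0.05, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², using the two survival proportions. Separating 30% from 55% takes about 60 nymphs, and 30% from 45% about 160. Twenty will not do. Housing m together multiplies this by 1 + (m−1)ρ, where ρ is the within-cage correlation.

I will use one wetting agent throughout, and check that the enzyme works in it and in the gut, and that boiling kills it. In a Cox model clustered by cage, active versus boiled will estimate catalysis, and albumin versus buffer the protein benefit. Evidence for that benefit is narrow, so I should pilot both controls if nymphs allow.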